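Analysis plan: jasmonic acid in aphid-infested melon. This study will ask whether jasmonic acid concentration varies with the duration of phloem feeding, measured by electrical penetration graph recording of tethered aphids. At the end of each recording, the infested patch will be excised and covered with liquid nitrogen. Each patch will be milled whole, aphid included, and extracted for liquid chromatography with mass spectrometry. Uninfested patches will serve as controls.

Leaf orientation during freezing is a concern when embedded stylets are needed to locate a feeding site. For tethered aphids on melon, retention is reportedly poorer when nitrogen is applied to the insect than when it is applied to the other leaf face. Here, each patch is homogenised, and feeding duration comes from the electrical trace. Stylet position enters neither variable, so it will not be scored, used to exclude samples or allowed for in the sample size.

The interval between excision and freezing will be kept short and uniform, because wounding itself raises jasmonic acid. Samples will be excluded only if they thaw before extraction, have an unreadable trace or fail analytical quality control. Concentrations will be calculated against a labelled internal standard and expressed per gram of fresh tissue. Log concentration will be regressed on phloem feeding time, with recording day as a blocking factor, and controls will provide the baseline.

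All patches will be frozen by pouring nitrogen directly over them, whichever side the aphid is on.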